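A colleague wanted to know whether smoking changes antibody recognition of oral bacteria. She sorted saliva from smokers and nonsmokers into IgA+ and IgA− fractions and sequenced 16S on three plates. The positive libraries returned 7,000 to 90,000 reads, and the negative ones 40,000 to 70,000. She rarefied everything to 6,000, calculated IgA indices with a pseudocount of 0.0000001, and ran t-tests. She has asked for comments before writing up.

The positive libraries span more than a tenfold range while the negative ones span less than twofold, so the balance between fractions must vary considerably among donors. That balance can influence the index even after rarefaction. If it also tracks smoking, the t-tests could mistake it for biology.

The cause is not established, but denoising may discard more rare variants from shallow libraries, and subsampling cannot bring them back. Her pseudocount would magnify such losses, since one read against none scores about 0.3, whereas 0.2% against 0.1% scores only about 0.05.

She should revise the analysis as follows.

1. Recover the original totals and compute rel_depth = log2(IgA+ reads / IgA− reads) for every donor. Display it by smoking status and plate. If the groups scarcely overlap, she must resequence or describe the result as confounded.
2. Rarefy and score as before, discarding taxa absent from at least 75% of donors on any plate.
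3. Examine rel_depth and plate by PERMANOVA on Euclidean distances between index profiles. Test smoking after both, permuting within plates.
4. Model each taxon as index ~ smoking + rel_depth + plate + age + sex, with false discovery rate control. This is the most important change.
5. Bootstrap each hit and confirm that its sign is consistent across plates.
6. Plot hits against rel_depth within each group. Be sceptical of any that vanish after adjustment, among donors with similar imbalance, or without zeros. Recheck them using log2(pos/neg) and a half-read pseudocount.
7. Inspect environmental taxa that look uncoated and vary by plate, as they may be contaminants.
8. Compare rel_depth with sorted cell counts and the IgA+ percentage. Smoking could change coating and thereby read yield, in which case adjustment would remove some real signal.

The manuscript should show both the adjusted and the unadjusted estimates.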